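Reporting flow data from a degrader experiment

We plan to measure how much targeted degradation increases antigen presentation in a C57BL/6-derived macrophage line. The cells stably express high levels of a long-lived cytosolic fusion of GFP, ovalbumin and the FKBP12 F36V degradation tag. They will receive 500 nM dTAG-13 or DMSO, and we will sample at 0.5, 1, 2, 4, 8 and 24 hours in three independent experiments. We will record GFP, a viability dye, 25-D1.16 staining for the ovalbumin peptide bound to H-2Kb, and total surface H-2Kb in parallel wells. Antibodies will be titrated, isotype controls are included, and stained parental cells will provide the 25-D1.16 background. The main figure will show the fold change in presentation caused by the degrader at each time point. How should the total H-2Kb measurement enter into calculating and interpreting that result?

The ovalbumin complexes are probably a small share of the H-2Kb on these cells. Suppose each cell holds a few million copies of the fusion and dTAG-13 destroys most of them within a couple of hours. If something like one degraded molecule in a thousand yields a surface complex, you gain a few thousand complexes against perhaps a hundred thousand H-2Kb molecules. But can you rely on the total staying still? Either of the first two figures could be several times higher with an abundant protein and such a strong epitope. H-2Kb also needs a suitable peptide to leave the endoplasmic reticulum efficiently and remain stable. If good peptides are limiting, suddenly degrading many hours' worth of stored protein could bring extra H-2Kb to the surface. A rise in the total could then be part of your result, and dividing by it would shrink the real induction.

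Keep it out of the calculation. At each time point, subtract the parental 25-D1.16 background from both conditions and divide dTAG-13 by DMSO within each experiment. Plot total H-2Kb in its own panel, without requiring it to stay flat. To judge specificity, stain for H-2Db, which does not present this peptide, and give parental cells the degrader too. An H-2Kb rise confined to cells expressing the fusion, with H-2Db unchanged, supports increased peptide supply. A rise in parental cells would point to a drug effect independent of your antigen.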